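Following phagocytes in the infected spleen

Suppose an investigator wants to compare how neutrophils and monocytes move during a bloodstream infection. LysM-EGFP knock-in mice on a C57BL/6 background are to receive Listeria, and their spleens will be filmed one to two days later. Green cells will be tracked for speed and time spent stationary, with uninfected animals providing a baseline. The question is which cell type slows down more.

It is tempting to divide the tracks by intensity, since resting spleens contain bright neutrophils and intermediate monocytes. Once systemic Listeria infection is established, however, the two are too alike in EGFP to be distinguished. A cutoff borrowed from the controls mixes them, and the slowing of one may be attributed to the other. Tracks identified by green fluorescence alone should be called myelomonocytic cells, although this leaves each subset's share unresolved.

Any exception requires independent evidence. Take roughly three infected and three uninfected spleens, matching the dose and timing of the imaging. Stain for viability, CD11b, Ly6C and Ly6G, choosing clone 1A8 because the Gr-1 antibody RB6-8C5 binds both populations. Define the subsets without using the green channel, then superimpose their EGFP histograms, acquired at the same settings and free of saturation. A threshold is justified only if they separate in both groups and it is then confirmed on the microscope.

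Since this investigation depends on comparing the two cell types, it should include a subset label from the outset.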